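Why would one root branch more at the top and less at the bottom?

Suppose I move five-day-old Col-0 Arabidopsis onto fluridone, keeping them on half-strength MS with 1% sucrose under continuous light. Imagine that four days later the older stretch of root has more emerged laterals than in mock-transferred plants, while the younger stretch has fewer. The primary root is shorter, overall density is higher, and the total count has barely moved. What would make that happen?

Going by the flat total, you would blame the higher density on short roots and miss a real response. Under these conditions, fluridone can increase emerged laterals on root present at transfer while reducing them on subsequent growth. Adding the two hides the changes.

The reason is only partly known. Fluridone inhibits phytoene desaturase, thereby raising root auxin and overall density. The early auxin rise may generate the extra laterals. Alternatively, primordia already there might emerge earlier because the slowed tip uses fewer resources. The shortfall lower down may partly reflect reduced growth.

Dot the plate at each tip when you transfer, including the mocks. After four days, compare counts and lengths between treatments on each side of the dot. To investigate timing, use 12 to 15 seedlings per treatment and recount on day seven. Controls catching up above the dot would suggest faster emergence.

Report an upper-zone excess as more emerged laterals, and don't call it extra initiation until primordium counts in cleared roots support that.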